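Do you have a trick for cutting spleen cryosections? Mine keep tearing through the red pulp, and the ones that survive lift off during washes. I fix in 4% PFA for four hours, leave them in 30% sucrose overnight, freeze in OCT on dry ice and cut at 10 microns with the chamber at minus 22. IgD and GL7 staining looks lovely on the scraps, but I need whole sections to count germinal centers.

Try cutting warmer, at about minus 15 to minus 17. Blood-rich spleen gets brittle at minus 22, and the red pulp gives way first. Let the block equilibrate in the chamber for 30 minutes, set the specimen head to match if it has separate cooling, and cut slowly and steadily with a fresh blade. For a quick test, hold a gloved thumb against the block face for a few seconds, with the wheel locked and blade guarded. If the next section or two improve, it's temperature.

Tears that run in the cutting direction and move when you shift the blade mean a nick, although a damaged anti-roll plate also leaves streaks. If the center still crumbles or looks holey, suspect incomplete cryoprotection or slow freezing. For the next spleens, cut them into two or three pieces, leave them in sucrose until they sink, and give them an hour in equal parts 30% sucrose and OCT. Blot, embed in fresh OCT and freeze in isopentane chilled with dry ice. Keep your fixation, since the staining works.

The lifting is most likely down to insufficient drying or the slides, as fixed tissue sticks less well than fresh. Collect onto room temperature Superfrost Plus slides and air dry for one to two hours. Let frozen slides warm up in a closed box so condensation doesn't loosen the tissue. Wash by standing them in a Coplin jar without shaking, and keep detergent low. If they still lift, use Superfrost Plus Gold or gelatin-coated slides.

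Should the existing blocks keep tearing, tape transfer can rescue them. For future mice, you could also freeze spleens unfixed and fix the sections in cold acetone for ten minutes, which suits IgD and GL7 provided you don't need a fluorescent reporter.

For counting, cross sections are easier to keep whole than longitudinal ones. Take three or four at least 200 microns apart and report germinal centers per square millimeter, averaged per mouse.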